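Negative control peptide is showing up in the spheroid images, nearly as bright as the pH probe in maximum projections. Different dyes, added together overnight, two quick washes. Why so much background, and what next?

Most likely you're seeing the rim, where both peptides adsorb regardless of pH. Projections of intact spheroids mostly show this layer and can miss an acidic core. Short washes may add background, and dyes differ in brightness and stickiness, so similar intensity needn't mean similar uptake.

1. Cut equatorial cryosections and look for a core labelled only by the probe. Diffuse signal suggests poor washing, puncta suggest endocytosis, and bright dead cells suggest trapping.
2. Image unstained and singly labelled spheroids with sequential acquisition to check autofluorescence and bleed-through.
3. Keep labelling long, about 24 hours, so core signal can build. Try three 10-minute washes, adding a viability dye. Fix promptly, as the probe can wash out too.
4. Put the same dye on both peptides in separate wells, or swap dyes, and compare radial profiles.

If they match in the core too, test monolayers at pH 6.2 and 7.4. If only the probe responds, your spheroids may not be acidic enough, so aim for about 500 µm.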